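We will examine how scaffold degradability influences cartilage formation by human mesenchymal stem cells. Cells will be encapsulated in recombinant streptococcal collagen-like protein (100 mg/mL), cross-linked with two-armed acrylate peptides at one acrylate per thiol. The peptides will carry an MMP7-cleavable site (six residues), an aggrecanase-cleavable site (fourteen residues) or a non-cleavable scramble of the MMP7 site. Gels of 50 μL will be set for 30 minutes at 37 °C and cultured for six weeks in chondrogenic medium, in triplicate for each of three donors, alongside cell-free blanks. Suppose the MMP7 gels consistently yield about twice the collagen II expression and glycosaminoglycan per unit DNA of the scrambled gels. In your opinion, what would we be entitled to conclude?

The interpretation depends on whether the MMP7 and scrambled gels differ in anything important besides cleavability. One possibility is that changing the cross-linker alters the starting stiffness or mesh size, both of which can influence chondrogenesis. Explaining a twofold response this way would probably require a substantial difference in network structure. Yet these two peptides have the same length, composition and net charge, and they react through the same end groups, at the same stoichiometry, with the same concentration of protein. Reordering six residues is unlikely to produce such a difference. The concern applies more to the fourteen-residue aggrecanase linker, which is not part of this comparison. Any softening that follows cleavage is part of the effect being studied.

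A second consideration is that short MMP substrates are seldom exclusive to one enzyme, and these cells secrete several metalloproteinases. That limits which protease can be credited, but it leaves the contrast between cleavable and non-cleavable gels intact. Background hydrolysis of the acrylate-derived linkages should be similar in both and will be visible in the cell-free blanks.

The result would therefore support the conclusion that making this scaffold cleavable at the MMP7 site enhances chondrogenesis, roughly doubling collagen II expression and glycosaminoglycan accumulation per cell over six weeks relative to a closely matched non-cleavable gel. Cell-mediated degradation is the likeliest explanation. The claim should stop short of naming MMP7 as the sole enzyme responsible or asserting that the tissue has the mechanical function of cartilage.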